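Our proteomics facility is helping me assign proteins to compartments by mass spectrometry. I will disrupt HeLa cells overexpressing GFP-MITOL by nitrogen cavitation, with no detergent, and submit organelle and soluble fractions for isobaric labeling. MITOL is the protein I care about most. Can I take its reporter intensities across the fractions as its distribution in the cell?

The standard analysis equates each fraction with a location in life, but substantial amounts of tagged MITOL can become soluble during preparation, although it is a multi-pass protein. A mass spectrometer will count that material as cytosolic.

Before cavitation, put NMS-873 in the buffer, trying 10 µM first, to inhibit p97/VCP, the suspected extractor. Keep samples cold, promptly remove nuclei, and submit the 3,000 × g pellet, the 100,000 × g pellet and the final supernatant. Whether the inhibitor itself helps is unsettled, so reserve channels for a vehicle preparation and compare both profiles with live GFP images.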